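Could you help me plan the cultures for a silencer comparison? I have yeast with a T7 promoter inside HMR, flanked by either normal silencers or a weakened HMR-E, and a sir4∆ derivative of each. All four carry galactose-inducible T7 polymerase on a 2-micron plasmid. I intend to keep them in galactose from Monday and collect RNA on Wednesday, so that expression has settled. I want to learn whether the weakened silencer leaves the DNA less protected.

Keep galactose away from these strains, even on plates, until the day of harvest. By Wednesday, continuous polymerase exposure could reduce even the normal silencer's protection from over a hundredfold to a few-fold, obscuring the difference you want.

Start three cultures per strain in selective 2% raffinose medium at 30°C. Next morning, dilute to OD600 0.15. At 0.7, take a baseline sample and add warm galactose to 2%. Freeze RNA and protein pellets after 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to maintain the density.

Use random-primed RT-qPCR on total RNA. For each silencer and time, divide reporter/control in sir4∆ by reporter/control in its SIR+ partner. Include polymerase-free controls for background, immunoblots for equal induction, and a sir4∆ RNA dilution series for sensitivity.

Expect to compare the silencers at two hours, and quote that time with your ratios. Timing is not established for your altered silencer, so first confirm that both sir4∆ signals are strong by then while the normal SIR+ strain remains near baseline.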